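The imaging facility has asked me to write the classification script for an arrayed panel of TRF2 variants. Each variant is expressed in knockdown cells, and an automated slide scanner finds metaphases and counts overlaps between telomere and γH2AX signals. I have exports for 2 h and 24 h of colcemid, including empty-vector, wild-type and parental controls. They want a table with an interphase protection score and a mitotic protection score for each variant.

The tempting script would put the 2 h count in one column and the later increase in the other. That hard-codes a wait of about four hours before mitotic deprotection. Since a lone TRF2 substitution seems capable of shortening it, my script could label the fastest mitotic variants as interphase failures. Scanning more metaphases would never expose the mistake.

I need the scanner to collect untreated interphase nuclei across the entire panel. First I'll check that it detects more nuclear overlaps with empty vector than in parental cells, and that wild type brings them down.

My table will have three columns, for nuclei, 2 h and 24 h. Each will hold the variant mean minus the wild-type mean, by replicate. Spot detection differs between nuclei and spreads, so I won't subtract one from the other.

A nuclear excess gets flagged as possible carryover. An early excess with normal nuclei gets called accelerated mitotic deprotection. An exclusively late excess gets called dependent on prolonged arrest. Wherever nuclear images are missing, the origin of early foci stays unassigned.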